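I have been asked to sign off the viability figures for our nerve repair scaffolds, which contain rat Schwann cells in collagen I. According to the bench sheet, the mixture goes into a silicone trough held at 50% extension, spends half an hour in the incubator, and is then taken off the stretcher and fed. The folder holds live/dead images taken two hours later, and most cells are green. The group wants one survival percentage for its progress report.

A quick count would report these cells as survivors before delayed death had time to show. The troughs were relaxed after the collagen had set. That treatment can kill most embedded hippocampal neurons by day 3, even rounded ones that stain live at two hours, probably because a solid network passes the compression to them. Nobody can assume the same for Schwann cells, since the evidence covers one neuron type at 50% stretch. I need to check directly.

I will ask for live/dead staining and a metabolic assay at day 3 or later, against unstretched gels. Until then, I can label the figure only as initial viability.

I will also change the casting order, because late release buckles fibrils whether or not the cells cope. We should load ice-cold collagen, wait about five minutes at room temperature for short fibrils to appear, release while it is partly liquid, and only then incubate for 30 minutes at 37 °C. A 30–40% stretch is enough for alignment, but moving the release earlier is the change that counts.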